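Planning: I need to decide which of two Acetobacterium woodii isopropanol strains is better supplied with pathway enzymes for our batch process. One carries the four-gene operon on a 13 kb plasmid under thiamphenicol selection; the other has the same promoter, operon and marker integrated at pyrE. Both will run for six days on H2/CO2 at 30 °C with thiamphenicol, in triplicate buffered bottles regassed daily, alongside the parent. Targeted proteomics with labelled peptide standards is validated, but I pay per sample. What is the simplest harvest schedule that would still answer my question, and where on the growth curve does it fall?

Each harvest point costs me six samples, so a second one has to offer a real chance of reversing the ranking. Both strains use the same promoter and make the same proteins, which means regulation and turnover should push them in the same direction as the batch ages. Gene dosage is the difference I intend to measure, but others could come with it.

Plasmid loss is the most obvious. A 13 kb construct may segregate imperfectly, and selection can weaken as resistant cells acetylate thiamphenicol, so an early sample could flatter the plasmid strain. But segregation requires division, and these bottles allow only a handful of doublings. A harvest near the end of growth will already include nearly all the loss that occurs, and that population average is what my process gets.

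Burden could also slow the plasmid strain, so sampling on a fixed day might compare growing cells with resting ones. Following each bottle's optical density removes that problem at no proteomics cost. Daily regassing creates swings in hydrogen supply, but protein pools in such slowly growing cells should change far less than their metabolic rates. Gas transfer may also make growth linear, so I gain little by hunting for a textbook exponential midpoint.

That leaves the days after growth stops. Enzymes could decay as acetate accumulates, yet I see no strong reason for identical proteins in the same buffered host to decay differently enough to overturn a useful dosage advantage. A day-six sample would mostly describe ageing. Late growth is more informative, since biomass is nearly maximal and acetate is plentiful for the CoA transferase step.

I'll take one harvest per bottle in late growth, as its optical density curve begins to bend towards the plateau, and compare all four enzymes per unit of total protein. That makes six paid samples, with the parent serving only as a growth and product control because the assay is already validated. I'm reasonably confident this will rank the strains correctly.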